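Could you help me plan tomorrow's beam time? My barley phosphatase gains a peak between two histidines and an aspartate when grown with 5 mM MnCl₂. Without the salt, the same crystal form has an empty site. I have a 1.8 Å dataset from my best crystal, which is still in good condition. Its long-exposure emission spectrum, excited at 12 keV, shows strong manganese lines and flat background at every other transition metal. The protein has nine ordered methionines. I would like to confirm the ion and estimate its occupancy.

The usual approach is to measure across the manganese edge, and its weakness is that it cannot exclude a second metal sharing the site. That matters when a crystal contains a tighter binder, typically zinc picked up from reagents, labware or the protein. Your spectrum answers that concern. A 12 keV beam excites zinc, copper, nickel, cobalt and iron, and any of them filling an appreciable share of the site would have shown in a long exposure of this crystal. Go ahead with the ordinary manganese experiment.

1. Mount the same crystal and scan the Mn edge to confirm its position.
2. Collect complete, low-dose anomalous data at about 6.50 and 6.60 keV. You need these to locate the element, because manganese in the surrounding liquid also fluoresces.
3. Calculate both anomalous difference maps with the same phases and resolution limit.
4. Put them on one scale using your methionine sulfurs: A = 0.8 × site peak / mean sulfur peak. The 0.8 is sulfur's approximate f″ at these energies. Raw heights in σ would reflect each dataset's noise.
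5. Check that the site's signal jumps, and estimate the occupancy as [A(6.60) − A(6.50)] / 3.4. The divisor is the rise in manganese's f″, from about 0.5 to 3.9 electrons.
6. Refine manganese against your 1.8 Å data, starting from that estimate. Inspect the ligand distances, residual density and neighboring B-factors, and compare the site with your empty structure.

Quote the occupancy as approximate, since sulfur peaks are weak and their B-factors may differ from the ion's. If the jump is clear, report a manganese site and include the spectrum with the maps. That conclusion describes the crystal, and which metal the enzyme binds in barley remains a separate question.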